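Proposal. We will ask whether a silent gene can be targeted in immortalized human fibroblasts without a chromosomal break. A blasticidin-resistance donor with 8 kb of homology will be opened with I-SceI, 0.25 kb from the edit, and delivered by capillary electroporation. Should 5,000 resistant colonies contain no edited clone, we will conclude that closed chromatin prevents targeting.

Review. This design attributes failure to the destination, while sending the reagent there in an exposed state. Whenever something can perish on the way, failure to arrive is easily confused with being shut out. Here the donor travels with free ends, and any resulting loss would be credited to chromatin.

My concern comes from a fibrosarcoma line in which pre-cutting lowers colony yield about threefold and can leave no targeted clones, at a locus that donor cleaved inside the cell does target. Degradation may be the reason. Edits close to the cut also tend to disappear. Your cells and instrument differ, and linearization often helps, so this needs testing before a negative result can be interpreted.

Please move the cut to about 1 kb from the edit. Then pilot the digested donor against circular donor with and without a nuclear I-SceI expression plasmid, balancing total DNA with empty vector. Report colonies per viable cell, and score junctions separately from edit retention. Include an expressed locus as a positive control. If the digest is the obstacle, intracellular cleavage should recover targeted clones that pre-cutting misses.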